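Someone ranking gene-silencing RNAs would naturally assume that one long fluorescent reporter tests them all fairly. Yet targets far from the fluorescent gene can leave more glow, possibly through continued translation or altered folding, so good candidates look mediocre.

Likewise, the brain-imaging ALPS index estimates water movement along vessels, but also rises where nerve fibres cross in that direction. The mechanisms differ, but each readout confuses its target with an accompanying trait.

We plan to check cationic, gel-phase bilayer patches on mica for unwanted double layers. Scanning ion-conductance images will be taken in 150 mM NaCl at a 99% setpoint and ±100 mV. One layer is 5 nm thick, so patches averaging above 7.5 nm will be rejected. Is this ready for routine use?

Match the parts:

- Silencing and water movement correspond to thickness.
- Target position and crossing fibres correspond to surface charge.
- Glow and index correspond to apparent height.

Pipette standoff peaks near zero charge and declines on both sides, so strongly charged mica looks too low. A single cationic layer can average nearly 9 nm, and good patches would be rejected.

The plan needs changing, since averaging polarities does not cancel charge, although their difference measures it almost linearly. You cannot avoid the mica as you might a crossing, because it is your baseline. Count layers by atomic force microscopy at about 100 pN, or model both standoffs for your pipette, subtracting the lipid's and adding the mica's to estimate thickness.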